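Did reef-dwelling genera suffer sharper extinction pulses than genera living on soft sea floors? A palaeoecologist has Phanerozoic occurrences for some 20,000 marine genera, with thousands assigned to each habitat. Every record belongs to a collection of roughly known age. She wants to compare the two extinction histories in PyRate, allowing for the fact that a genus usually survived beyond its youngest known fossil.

Fossil occurrences arise as chance finds between a genus's origination age s and extinction age e. With a constant Poisson preservation rate q, the likelihood of k dated finds is proportional to q^k × exp[−q(s − e)], before conditioning on the genus being found at all. An empty stretch of length t has probability exp(−qt), so unseen survival lasts roughly 1/q when finds are frequent. Halving q about doubles that gap. Errors in preservation can thus shift or smear a habitat's extinction pulses.

Each genus adds two unknown times. Metropolis-Hastings explores thousands of these slowly, whereas Gibbs sampling draws them directly from conditional distributions.

The natural refinement, -mG, multiplies q by a Gamma-distributed factor across lineages. Combined with Gibbs on large datasets, it can cause false convergence, with steady chains reporting very different values of q. Poor mixing is the likely explanation, although how often, how far and in which direction estimates stray is unsettled. One run per habitat could therefore manufacture a contrast. Without -mG, the samplers should agree almost exactly.

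This leads to the following procedure for each habitat.

1. Keep records beyond the comparison window at both ends, and draw collection-wide ages ten times.
2. Select a preservation model through -PPmodeltest, using series boundaries for shifts over so long a record. Estimate the prior's rate with -pP 1.5 0, a separate matter from -mG.
3. Sample with Gibbs and no -mG for 10 million iterations, dropping 10% and continuing until each effective sample size exceeds 200.
4. Since those diagnostics cannot see unvisited regions, overlay q across replicates in every bin before merging anything. Investigate large differences with independent chains on identical ages, which removes dating as an explanation.
5. Confirm one-to-one agreement of rates and times between samplers on a tractable subset.
6. Recover the rate resolution that Gibbs loses by sending each replicate's -ginput mean times to LiteRate. Begin with 200 million iterations, verify convergence, pool after burn-in, and compare habitats.

The result assumes equal preservation among lineages within a habitat, and should say so. Test whether that matters using -mG with Metropolis-Hastings on smaller subsets.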